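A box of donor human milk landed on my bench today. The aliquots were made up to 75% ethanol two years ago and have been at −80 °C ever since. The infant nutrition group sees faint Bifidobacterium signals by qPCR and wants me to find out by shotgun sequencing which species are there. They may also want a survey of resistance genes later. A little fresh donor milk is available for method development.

My main obstacle is human DNA. A total extract could easily give over 95% host reads and miss these bacteria altogether. I am tempted to dismiss selective host lysis because ethanol damages membranes and might let the nuclease in. However, that does not necessarily happen to a ruinous degree. Brucella in milk stored like this can still be detected after depletion at tens of cells per mL, so depletion is my starting choice.

That reassurance covers one species and one kit, and some loss is possible. For Bifidobacterium I need my own pilot. I will spike fresh milk with a known isolate before preserving it, leave some unspiked, and process both with and without depletion, along with a few split archive samples.

For each depleted preparation, I will thaw and mix 4 mL to get 1 mL of milk. I will spin it at 16,000 × g, draw off all the supernatant, and resuspend in 200 µL of PBS. HostZERO depletion comes next, followed by 3 minutes of bead beating at 50 Hz in a precooled mill and then purification. I expect little DNA. Anything under 2 ng/µL goes into TruSeq Nano at a fixed 50 µL.

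Each kit gets a sequenced blank, so that I do not mistake reagent Pseudomonadaceae or Corynebacteriaceae for newly uncovered milk flora. I will classify with Kraken2, check target hits with BLAST, and keep depletion if their reads per million rise well clear of background.

Multiplying that rate by depth in millions predicts my target read count. To name the species, I will map to candidate genomes and look for the fewest SNPs per covered base. The guide of roughly 1,000 reads applies to Brucella, so I will recalibrate by subsampling reads from my isolate.

Finally, I will reserve undepleted material, since depletion can lower resistance gene signals, possibly by removing extracellular DNA.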